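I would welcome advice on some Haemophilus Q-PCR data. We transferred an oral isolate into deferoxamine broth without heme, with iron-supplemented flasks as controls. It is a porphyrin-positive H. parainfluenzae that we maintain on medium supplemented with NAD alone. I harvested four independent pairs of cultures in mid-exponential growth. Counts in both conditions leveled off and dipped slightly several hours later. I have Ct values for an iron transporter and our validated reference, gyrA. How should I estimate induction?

Use the standard relative expression calculation on your existing samples. A later dip would concern me in H. influenzae deprived of heme. That species cannot make the porphyrin ring, and a sensitive strain coming from a low-heme seed can yield unreliable RNA while its counts still look healthy. There, one would question the earlier harvests and try a seed with about 2 μg/ml heme.

Your isolate is porphyrin-positive and routinely grows without a heme supplement. It makes its own, so it does not depend on a reserve taken up from the seed broth. A small loss hours after harvest, shared by the iron-supplemented controls, fits ordinary culture aging. You have no reason to titrate seed heme.

For each flask, calculate ΔCt as transporter Ct minus gyrA Ct. Within each pair, subtract the supplemented ΔCt from the chelated ΔCt. Average the four ΔΔCt values and, provided the assays amplify with similar, near-complete efficiency, report 2^(−ΔΔCt). Work out the confidence interval on the Ct scale before converting its limits to fold changes.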